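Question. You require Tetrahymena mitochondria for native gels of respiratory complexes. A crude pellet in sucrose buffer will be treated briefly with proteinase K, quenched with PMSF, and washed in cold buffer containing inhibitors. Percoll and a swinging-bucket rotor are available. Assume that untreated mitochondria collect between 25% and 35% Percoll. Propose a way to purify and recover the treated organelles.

Model answer. Protease carried into the gel samples is the obvious concern, but the quench and wash address it.

Less obviously, the only density information describes the material before its outer contacts were cut. Crude particles often owe some buoyancy to their contaminants, so cleaning them can itself make them denser.

If protein bridges hold light membranes to these mitochondria, digestion could let them fall through 35% Percoll. With just two layers they would end up near the bottom, and the sparse interface would suggest that they had been destroyed.

Acanthamoeba mitochondria do descend after proteinase K, from 25%/35% to 35%/50%, remaining intact and probably shedding such membranes. Whether Tetrahymena behaves likewise has to be tested. Prepare two isotonic gradients, each with 2 mL of 50% beneath 2 mL of 35% and 4 mL of 25%. Load one with treated and one with untreated material, and centrifuge for 60 minutes at about 42,000 g and 4 °C. Recover the interfaces separately with a needle, and choose the fraction for the gels by organelle markers and protease protection.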